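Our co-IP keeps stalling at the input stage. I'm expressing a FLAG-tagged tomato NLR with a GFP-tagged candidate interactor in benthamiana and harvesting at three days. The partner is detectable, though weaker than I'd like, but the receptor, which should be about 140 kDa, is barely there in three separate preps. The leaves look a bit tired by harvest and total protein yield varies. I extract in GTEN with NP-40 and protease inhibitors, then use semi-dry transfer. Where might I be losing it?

You're most likely losing it in the leaf. Tired tissue, variable yield and a weak partner suggest early cell death or infiltration stress. Harvest at 24, 36 and 48 hours, expressing each protein alone and both together, at OD600 0.2 to 0.3 per strain with p19. If the receptor drives the decline, use an nrc2/3/4 background if it is NRC dependent, or a P-loop mutant, although that may alter the interaction.

Next I'd suspect transfer, since semi-dry can be inefficient at 140 kDa. Run a 7.5% gel and transfer wet overnight at 30 V in the cold, with 10% methanol. Stain the gel afterwards to see what stayed behind.

The receptor could also be pelleting or degrading during extraction. Keep tissue frozen until it meets buffer, use about 2 mL per gram, and include fresh 10 mM DTT and 2% PVPP. Heat samples at 70°C for ten minutes, as boiling can aggregate large proteins.

To separate these, blot your supernatant and pellet beside leaf discs ground directly into SDS sample buffer at each time point. Stronger early signal implicates harvest timing, pellet signal means poor solubilisation, and signal only in the direct extract suggests degradation. If everything is faint while a known FLAG control works, move the tag to the other end or use 3xFLAG. Try the FLAG pulldown anyway, since barely detectable NLRs often enrich well.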